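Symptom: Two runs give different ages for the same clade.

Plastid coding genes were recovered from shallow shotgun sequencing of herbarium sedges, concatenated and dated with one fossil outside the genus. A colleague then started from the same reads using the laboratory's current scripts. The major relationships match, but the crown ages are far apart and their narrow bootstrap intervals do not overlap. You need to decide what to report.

Likely cause: Assembly, alignment or filtering has changed the crown's depth relative to the calibrated node. Age scales roughly with that ratio, so processing can outweigh sampling error. Each bootstrap interval describes only its own matrix, whether sites or genes were resampled.

Remedy:

1. Reproduce both pipelines, and make sure at least two alignment methods are represented, one codon-aware.
2. Apply three cutoffs for genes recovered per specimen, such as 15%, 50% and 80%. Retain the specimens defining the crown and calibrated nodes.
3. With the fossil constraint unchanged, refit branch lengths, cross-validate smoothing and date bootstrap trees for each combination.
4. Trace disagreements by comparing depth ratios, examining outgroup alignments and long terminal branches, and swapping single processing steps. Repeat with shared specimens.
5. Test other calibration ages and clock models on the preferred version and both extremes.

Reporting: List all ages and intervals, and favor one on data quality. Lead with the spread across defensible versions, labeled as a sensitivity range. It has no 95% interpretation, and newer scripts do not guarantee the correct age.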